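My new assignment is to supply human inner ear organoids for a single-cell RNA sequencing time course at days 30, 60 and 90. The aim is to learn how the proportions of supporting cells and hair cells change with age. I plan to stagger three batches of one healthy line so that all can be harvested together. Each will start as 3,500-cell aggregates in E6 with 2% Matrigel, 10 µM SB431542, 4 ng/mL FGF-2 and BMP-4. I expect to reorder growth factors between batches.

The reordering is what I need to think about. If the BMP-4 lot changes between batches, age and lot become entangled. A new lot is said to shift the working dose by as much as sixteenfold, whether through activity or handling, so weaker otic induction in one batch could look like a developmental trend. Keeping the nominal concentration constant won't protect me.

I'll buy one lot for all three batches and calibrate it first, at 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL on day 0. On day 3, I'll take about ten aggregates per dose and average their outer epithelial thickness over three sites each. I'm looking for 36 µm, within 6 either way, going higher in dose if it's thicker and lower if it's thinner.

Since labs don't all get the same answer, I'll keep every dose to day 21 and count aggregates with CDH1, TFAP2A and SOX10 staining in their vesicles. The dose that wins that count goes into all three batches, and I'll book the sequencing around it.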